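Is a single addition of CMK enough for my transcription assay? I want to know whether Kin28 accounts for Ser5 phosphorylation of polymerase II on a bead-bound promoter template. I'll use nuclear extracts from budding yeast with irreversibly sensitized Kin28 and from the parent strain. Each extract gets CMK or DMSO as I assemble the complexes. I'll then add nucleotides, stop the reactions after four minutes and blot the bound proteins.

Yes, one addition will do.

The situation that calls for more care is a liquid culture of living yeast. There, phosphorylation by sensitized Kin28 drops within 15 minutes of adding CMK and comes at least partway back within about a cell cycle, even though the same drug in agar stops growth for days. Not every lab gets the same result, so anyone working with cultures should check their strain against its parent, blotting at 0, 15, 60 and 90 minutes.

Your reaction, however, runs for four minutes in nuclear extract. That is far shorter than the 60–90 minutes over which recovery appears. The tube also contains no living cells, so neither of the proposed explanations, replacement of the kinase or cellular adaptation, could operate.

Keep your four conditions, match the solvent in each, and normalize the Ser5 signal to total polymerase on the beads. Add CMK once, stop at four minutes, and read a loss confined to the drug-treated sensitized extract as evidence that the phosphorylation depends on Kin28.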